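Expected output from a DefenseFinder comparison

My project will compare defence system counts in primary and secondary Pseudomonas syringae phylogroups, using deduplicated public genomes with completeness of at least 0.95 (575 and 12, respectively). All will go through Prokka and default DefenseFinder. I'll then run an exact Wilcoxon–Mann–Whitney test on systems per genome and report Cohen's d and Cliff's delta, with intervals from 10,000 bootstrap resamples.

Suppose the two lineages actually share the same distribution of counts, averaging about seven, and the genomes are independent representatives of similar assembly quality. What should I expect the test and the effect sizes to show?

Before its genome is counted, each bacterium passes through isolation, subculture and storage, during which it could lose a plasmid or island carrying defence genes. Brief stresses during handling alter expression, which DefenseFinder does not measure, while assembly breaks can hide an occasional system. To create a difference, such losses would have to fall unevenly on the lineages by roughly a system or more per genome. With similar assemblies and one pipeline, nothing suggests that.

The unequal group sizes reduce precision but do not invalidate the test. Independent genomes from the same distribution are exchangeable, so an exact test holds its error rate. Counts will be heavily tied, so the implementation should permute the observed midranks. The bootstrap is somewhat less dependable, because 10,000 resamples cannot add information to twelve genomes. Resampling within groups may give slightly narrow intervals, but will not create a systematic effect.

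The standard error of Cohen's d is approximately the square root of (1/575 + 1/12), or 0.29. That of Cliff's delta is about 0.17, slightly less with ties.

The expected result is a non-significant test, with p roughly uniform between zero and one and below 0.05 no more than about 5% of the time. Both effect sizes should centre on zero, with d falling within roughly ±0.57 and delta within ±0.33 in 95% of datasets. Their intervals will have about those half-widths and will usually include zero. A d of 0.2 or 0.3 would be ordinary sampling noise, and the result would not exclude a moderate real difference.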